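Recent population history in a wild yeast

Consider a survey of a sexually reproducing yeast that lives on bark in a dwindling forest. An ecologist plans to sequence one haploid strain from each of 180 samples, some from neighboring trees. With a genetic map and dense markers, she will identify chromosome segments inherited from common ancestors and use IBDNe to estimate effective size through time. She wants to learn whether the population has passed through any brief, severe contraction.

Reading every valley in the curve as an event can invent history. In the malaria parasite Plasmodium falciparum, IBDNe often dips around 20 generations ago even when the simulated history is smooth. In shrinking simulated populations, segments from ancestors under 1.5 generations ago cause part of the dip, and removing them greatly reduces it. These segments are long, so raising the minimum length from 2 to 4 cM leaves them in.

Laboratories differ in their results, and the benefit may not extend to other species, growing populations or data with genotyping errors. The yeast therefore needs its own check.

1. Simulate a smooth history matching the survey's sampling, recombination rate and markers. Any sharp valley estimated from it must be false.
2. Save the genealogies, which give the true segments and their ages.
3. Call segments from the simulated genotypes. In phased haploid P. falciparum at about 25 SNPs per cM, hmmIBD with a 2 cM minimum works, but its suitability here must be checked against the true segments.
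4. Remove true segments younger than 1.5 generations, along with called segments overlapping them in the same pair.
5. Run IBDNe four times, on true and called segments, before and after removal.
6. Compare the curves. If removal reduces a dip, relatives could explain a similar one in the forest. If it persists only in called segments, suspect the caller. If it persists in true segments, suspect the estimator or sampling.

Real segments have no known ages, so step 4 cannot be applied to the survey. Pruning strains until no pair shares over half its genome removes the closest relatives, although malaria field curves still dip afterwards, for unknown reasons. If the simulation implicates relatives, try stricter pruning. Its value is unproven, so compare thresholds against the simulated history.

The ecologist should publish the broad trend, and claim a brief contraction only if independent evidence supports it.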